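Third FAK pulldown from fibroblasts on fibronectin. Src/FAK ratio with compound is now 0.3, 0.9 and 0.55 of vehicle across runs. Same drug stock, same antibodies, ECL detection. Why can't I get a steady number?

My best bet is that the cells are in a different adhesion state each run. Src binds FAK at phosphorylated Tyr397, which changes with time on fibronectin, density and serum. Blot your saved inputs for pTyr397 and total FAK together on one gel. If the vehicle samples differ, standardise the plating: starve overnight, hold in suspension for 45 minutes with compound or vehicle, then plate equal numbers on 10 µg/ml fibronectin for exactly 30 minutes, staggering the dishes.

Next comes ECL, because a strong FAK band saturates while faint Src sits near background. Src also runs just above the heavy chain, which can contaminate its signal. Rerun leftover eluates together with a twofold dilution series, using a light-chain-specific secondary and ideally fluorescent detection. If the three ratios converge, detection was the problem.

The third candidate is the complex re-forming or falling apart during the pulldown. Keep compound and fresh vanadate in the lysis and wash buffers, and fix the incubation at two hours with identically timed washes.

On the next run, include duplicate dishes and split one lysate into two IPs to separate culture variation from handling. All three results point downward, but this much scatter is common in co-IPs, so expect to need five or six runs and analyse log ratios. If it stays noisy, try a proximity ligation assay.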